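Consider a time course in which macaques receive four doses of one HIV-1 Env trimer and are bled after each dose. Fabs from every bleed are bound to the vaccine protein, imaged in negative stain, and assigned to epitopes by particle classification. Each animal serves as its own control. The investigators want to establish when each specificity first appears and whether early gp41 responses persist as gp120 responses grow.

Let R be the epitopes an animal targets at one bleed. An epitope enters the map only if its Fabs occupy enough intact particles to form a class. The vaccine-trimer map M is therefore a subset of R. Shifting dominance or trimer disassembly could shrink M while R stays constant, so within-animal comparison does not cancel the error.

A related trimer gives another subset, H. It loses strain-specific sites but can reveal conserved gp41 responses. Since neither subset must contain the other, the best available lower bound is their union:

M ⊆ M ∪ H ⊆ R.

The procedure follows. Select a stable, native-like, serum-reactive trimer the animals never received. At every bleed, complex the Fabs separately with both trimers, holding conditions and particle counts comparable. Track M, H and M ∪ H, and date first detection and persistence from the union.

This argument does not predict how much H adds, and evidence on the gain and its mechanism is sparse. Repeat M to estimate sampling variation, and check apparent losses by competition binding.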